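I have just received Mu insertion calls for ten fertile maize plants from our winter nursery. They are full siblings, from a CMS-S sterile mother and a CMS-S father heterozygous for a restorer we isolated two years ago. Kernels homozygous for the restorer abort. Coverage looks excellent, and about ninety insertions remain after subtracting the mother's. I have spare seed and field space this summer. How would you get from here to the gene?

Your most important decision is the first filter, and I would keep everything found in at least eight of the ten plants.

It is tempting to demand all ten, since each came from restored pollen. But disabling any of many genes restores pollen, and your cross selected any grain with a new mutation of that kind. A fertile sibling can therefore lack your restorer altogether, even with excellent coverage.

If such exceptions arise independently at rate e, demanding ten matches loses the gene with probability 1 − (1 − e)^10. At a working value of 0.06, that is nearly half the time. You want the smallest allowance whose cumulative binomial probability exceeds about 95%. One absence gives 88% and two give 98%, while admitting only about 5% of the father's unlinked heterozygous insertions. Nobody knows e well, so recalculate from your own genotypes.

Then proceed in this order.

First, rank the candidates by concordance, but hold on to the eights and nines even if there is a ten. If you add cousins, count absences throughout one branch as a single possible new restorer.

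Second, plant the spare seed and genotype a larger family, expecting a few fertile noncarriers. Verify each by PCR and cross it with a CMS-S plant heterozygous for the original restorer. Normal kernels mean it has a nonallelic restorer, which leaves your candidate standing. About half aborted kernels means it has an allelic mutation without the insertion, which counts against the candidate.

Third, if several survivors are linked, pollinate a carrier with a normal-cytoplasm nonrestorer. Find recombinants and stain their pollen. Those with the restorer will have roughly 50% starch-filled grains. Sow generously, as even distant insertions may seldom recombine.

Finally, obtain independent alleles and check that they restore fertility and fail to complement the kernel abortion. Don't drop the gene because a 5′ untranslated region insertion looks normal, since it may leave function intact.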